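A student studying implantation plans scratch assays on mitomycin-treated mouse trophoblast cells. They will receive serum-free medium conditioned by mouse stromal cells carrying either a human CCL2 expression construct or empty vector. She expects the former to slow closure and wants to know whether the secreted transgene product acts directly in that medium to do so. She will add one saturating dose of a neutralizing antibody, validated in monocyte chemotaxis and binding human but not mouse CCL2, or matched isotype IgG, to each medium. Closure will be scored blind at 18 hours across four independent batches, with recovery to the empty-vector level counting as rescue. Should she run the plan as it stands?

What must the experiment distinguish? Human CCL2 might act on the trophoblasts itself. Or it might act on the stromal cells during conditioning and make them release something else that slows closure.

Can the antibody separate these? I think so. She adds it to medium that has already been conditioned. Any secondary stromal factors are already there and should stay active. Nutrient depletion would also persist. Rescue would therefore point to a need for human CCL2 during the scratch assay itself.

Could mouse CCL2 confuse things? The stromal cells or trophoblasts may make it, but the antibody doesn't bind it. If induced mouse CCL2 sustains the slowing, rescue should be partial or absent. That would rightly keep her from crediting the whole effect to the transgene product.

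Could the antibody affect closure on its own? The matched isotype covers general IgG effects. Adding the antibody to empty-vector medium covers off-target binding. Might it fail to neutralize? The dose is saturating and it blocks chemotaxis, so I consider that risk small. An IgG should also last 18 hours in culture.

What about cell division or scoring bias? Mitomycin largely removes proliferation as an explanation. Blind scoring and four independent batches are reasonable protection against bias and an odd preparation.

How far could she take a rescue? It would support direct action of the secreted protein in that medium. It wouldn't identify the receptor or show that CCL2 works without other medium components. Her question doesn't require either claim.

Yes, she should run the plan as it stands. I can't predict whether closure will slow, but I am fairly confident the design can answer her question if it does.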